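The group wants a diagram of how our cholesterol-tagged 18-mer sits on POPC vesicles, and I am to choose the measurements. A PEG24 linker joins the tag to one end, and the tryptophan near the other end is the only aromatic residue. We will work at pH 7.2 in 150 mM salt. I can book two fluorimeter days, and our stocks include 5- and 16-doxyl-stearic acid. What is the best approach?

Overlapping emission from several residues would normally be the first worry, but with only one aromatic side chain I can forget it.

More troubling is that the handiest method takes its depth scale from chains that never hold still. A reporter that sweeps through several layers can register a neighbour in any of them, while the analysis credits everything to one.

Here that reporter would be 16-doxyl, and the neighbour a tryptophan that may never enter the bilayer. Such a residue can respond to 16-doxyl and ignore 5-doxyl, probably because the supposedly deep label spends time at the interface. Picking the winning quencher would then push my drawing 1–2 nm too far inward.

Since that pattern can't supply a depth, I'll base the diagram on other measurements. On the first day I'll titrate acrylamide into tagged and untagged peptide, each with and without vesicles, exciting at 290 nm. The slope of unquenched over quenched intensity against concentration gives the quenching constant, which burial should reduce sharply. A drop of about 30% can occur even without binding. I'll take spectra too, looking for either a blue shift with brightening or a peak that stays near 350 nm.

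On the second day I'll establish binding with di-8-ANEPPS, fitting a saturation curve to the 455/525 nm excitation ratio at 670 nm emission. Only strong protection with matching spectral changes will justify drawing the residue buried. If it is accessible on bound peptide, it goes at or just above the headgroups.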